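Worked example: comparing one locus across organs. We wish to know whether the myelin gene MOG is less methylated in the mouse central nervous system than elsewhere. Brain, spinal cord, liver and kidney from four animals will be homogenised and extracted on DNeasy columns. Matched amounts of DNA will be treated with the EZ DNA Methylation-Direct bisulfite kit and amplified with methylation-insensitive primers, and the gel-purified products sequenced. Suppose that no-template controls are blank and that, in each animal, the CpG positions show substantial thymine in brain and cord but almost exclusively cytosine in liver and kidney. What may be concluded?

Bisulfite sequencing reports whether each cytosine resisted deamination. Unmodified cytosine reads as thymine, while methylated or hydroxymethylated cytosine remains cytosine. If all four organs were equally methylated, they should give similar traces, unless processing differed systematically between them.

Uneven conversion is one such possibility. To create this pattern from equally unmethylated DNA, conversion would have to fail almost completely in liver and kidney from every animal while working in brain and cord. With matched amounts of column-purified DNA, failure is ordinarily around a percent or less. Gross failure would also leave non-CpG cytosines throughout the same reads, so it can be checked without another experiment. Conversely, overconversion of methylcytosine usually affects only a few percent, too little to produce substantial thymine.

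Amplification bias could favour the thymine-rich or the cytosine-rich template, but the same primers act on the same locus in every tissue. Such bias can distort the proportions considerably, yet it would not turn identical starting mixtures into consistently different ones. Chance amplification of a few molecules is equally unlikely with plentiful organ DNA and the same pattern in four animals.

Hydroxymethylcytosine, which is relatively abundant in nervous tissue, could hide some of the difference because it reads as cytosine. It cannot supply the extra thymine, so true methylation in brain and cord would, if anything, be lower than it appears.

It may therefore be concluded that the sequenced MOG CpGs are less methylated in brain and spinal cord than in liver and kidney, where they are almost fully modified. The result is an average over mixed cells and is only semiquantitative. It fits an unmethylated oligodendrocyte population, although assigning it to those cells would require sorting them, and extending the comparison to other organs would require sampling those organs.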